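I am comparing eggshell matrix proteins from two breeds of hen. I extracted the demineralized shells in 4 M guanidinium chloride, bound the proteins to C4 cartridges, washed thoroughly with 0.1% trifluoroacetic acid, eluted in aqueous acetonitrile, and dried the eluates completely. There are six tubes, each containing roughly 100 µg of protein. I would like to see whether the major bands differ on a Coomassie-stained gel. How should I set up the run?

Dissolve the dried protein in 1× Laemmli buffer and run ordinary SDS-PAGE. Adding 100 µL per tube gives about 1 µg/µL. Include reducing agent, heat at 95 °C for five minutes, and check that the material has dissolved. Spin briefly and load about 15 µg per lane beside a ladder. Run at your usual settings without interruption, then stain and look for differences that hold across the replicates of each breed.

Guanidinium causes trouble when it is still in the sample as SDS is added, because it precipitates the detergent and interferes with stacking. Extracts loaded in that state need matching to about 3 M, followed by a pause early in the run to rinse the wells and renew the buffer. Your proteins, however, were held on C4 cartridges while the salt washed through. With the guanidinium already gone, those extra steps would accomplish nothing.

If residual acid turns the bromophenol blue yellow, add small amounts of Tris base until it is blue again before heating.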